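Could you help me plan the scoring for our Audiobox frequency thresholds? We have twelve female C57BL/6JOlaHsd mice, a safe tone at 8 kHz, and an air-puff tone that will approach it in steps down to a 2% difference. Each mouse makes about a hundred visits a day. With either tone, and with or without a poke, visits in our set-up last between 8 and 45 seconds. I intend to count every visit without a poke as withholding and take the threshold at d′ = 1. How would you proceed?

Your trials are generated by the mice entering the chamber, and in many set-ups that produces a cluster of very brief, pokeless visits. Counting those lowers d′ and raises thresholds relative to excluding them. Your visits last at least eight seconds, however, so there is no such cluster to remove.

Go ahead as planned. For each mouse and step, take the pokeless fraction of punished visits as hits and that of safe visits as false alarms. Calculate d′ = z(hits) − z(false alarms) using every visit, and interpolate the threshold at d′ = 1.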